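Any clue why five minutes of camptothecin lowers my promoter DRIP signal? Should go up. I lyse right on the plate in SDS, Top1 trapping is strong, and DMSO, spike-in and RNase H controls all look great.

My first suspect is the immediate lysis. SDS denatures trapped Top1 before it reseals the DNA, leaving nicks that probably let nearby hybrids unwind during extraction. This selectively affects active regions in treated cells, so your DMSO, spike-in and RNase H controls could all look fine.

After the pulse, rinse with PBS and give both drug and DMSO dishes 15 minutes in drug-free medium at 37°C before lysing. Run immediate lysis alongside. If this is the cause, the gain should appear as trapping falls. Extend recovery only if trapping persists, since hybrids can also decay. Avoid vortexing, high temperatures and long storage, and go promptly into the IP.

There are two other possibilities:

- Incompletely digested Top1 complexes can carry promoter DNA into the phenol interphase. Compare your existing input Cts for the promoter and a silent locus in each condition. If the promoter is depleted from treated inputs, digest overnight at 37°C with fresh proteinase K at about 200 to 400 µg/ml, add a second dose, and back-extract the interphase. Recovery of both input and DRIP signal would confirm it. Normal inputs don't fully exclude this, since only a small fraction of copies carry hybrids.

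- The decrease may be real. Camptothecin rapidly inhibits elongation, and promoter gains can be transient and vary by locus. Check what your restriction fragment covers, too, because DRIP reports on the whole fragment, and a loss in the gene body can hide a gain at the start site. An enzyme that cuts between them will separate the two.

If washout doesn't help, I'd collect 0, 2, 5, 10 and 20 minute pulses with identical recovery, splitting the DMSO and five-minute lysates between your usual and extended proteinase K digestion. Assay the start site, the gene body and a promoter known to gain signal. If the drop survives recovery and thorough digestion while that promoter rises, I'd believe it, and check nascent RNA with intronic RT-qPCR to see whether transcription falls alongside it. If exact timing matters, crosslink at five minutes and use R-ChIP (ChIP of catalytically inactive RNase H1).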